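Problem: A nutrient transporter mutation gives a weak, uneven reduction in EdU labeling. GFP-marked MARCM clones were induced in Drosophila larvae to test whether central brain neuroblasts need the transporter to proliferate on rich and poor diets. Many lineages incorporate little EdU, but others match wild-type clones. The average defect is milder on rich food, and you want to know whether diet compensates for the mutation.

Likely cause: Some green lineages may still be heterozygous. A neuroblast can switch off its intact tub-GAL80 and pass the silent state to its progeny. Averaging all green clones then dilutes the defect. False clones can make up around a fifth of the total, depending heavily on the insertion, and richer food can raise their number, imitating dietary rescue.

Remedy: The first step matters most.

1. Give genotype its own channel. Stain for the transporter, or put a GAL4-independent marker distal to the FRT on the GAL80 arm and require its loss. The marker also separates false clones from mutants with leftover protein. GFP brightness and lineage shape cannot do this.
2. Keep to one GAL4 copy, since two raise background. A second GAL80 helps but may not eliminate it, and both copies must be distal to the FRT on the same arm.
3. On each diet, count central brain neuroblast clones per lobe in siblings given no heat shock, including lobes without clones. If possible, add shocked larvae lacking FLP, because leaky FLP makes real recombinants.
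4. Match these controls for insertion, age, temperature and genetic background. Clean wing discs are no substitute, as background is rare there.
5. Call genotypes with the EdU channel hidden, compare diets using verified mutants, and state how many clones failed. Never drop a clone for having normal EdU labeling.

If verification is impossible, calculate f ≈ b/m for each diet, where b and m are background and induced clones per lobe. Estimate the mutant mean as (observed − f × control)/(1 − f), assuming that heterozygotes are normal and induction leaves background unchanged. Bootstrap over brains and report this as a sensitivity analysis beside the raw values. A normal-looking share near f is compatible with every true mutant being affected.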